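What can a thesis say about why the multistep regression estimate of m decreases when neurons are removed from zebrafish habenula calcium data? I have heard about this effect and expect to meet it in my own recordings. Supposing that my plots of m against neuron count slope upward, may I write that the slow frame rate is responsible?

That would overstate it, and it names only one ingredient. You could write: "The decline probably reflects spikes from a small, fixed set of neurons being pooled into slow frames, a combination that can cause underestimation in a simulated lattice. Differences among neurons may also contribute."

Your plots, made by averaging refits over random subsets of several sizes, show count dependence without identifying its cause or correcting it. Where they are still rising, call m a possible lower bound. If your fish also differ in count, first try an equal-count comparison and put it beside the all-neuron one.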